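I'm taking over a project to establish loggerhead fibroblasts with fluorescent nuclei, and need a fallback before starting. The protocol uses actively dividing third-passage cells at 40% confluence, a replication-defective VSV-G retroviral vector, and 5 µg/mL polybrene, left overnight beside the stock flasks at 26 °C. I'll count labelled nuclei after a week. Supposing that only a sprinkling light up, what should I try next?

The standard suspect with primary cells is that they have stopped cycling, but these will be young and dividing.

What catches my eye is "beside the stock flasks". Nobody has chosen conditions for the gene transfer itself, which just takes those of routine culture. Yet the work is done partly by equipment that evolved in a different sort of animal. A process can be starved of what it needs in that way without the culture showing any distress.

For this vector, home is a mammal at about 37 °C. At 26 °C it delivers poorly to loggerhead cells. Its enzymes are probably responsible, though that explanation is untested. Seeing sparse nuclei, I could easily blame the preparation and lose weeks concentrating it, or push the polybrene until it hurt the cells.

Temperature therefore comes first, and I may as well build it into the first attempt. The cells can live at 26 °C and still spend the 12–20 hours of infection at 37 °C. Under biosafety level 2, I'll add 2 mL per well of filtered supernatant mixed equally with complete medium, leave the polybrene as it is, and give the six-well plate 16 hours at 37 °C in humidified 5% CO₂. I'm hoping for about a third labelled, without relying on that number. Next morning the cells get 2 mL of fresh medium and rejoin the stock flasks at 26 °C, ready for counts on days three and seven.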